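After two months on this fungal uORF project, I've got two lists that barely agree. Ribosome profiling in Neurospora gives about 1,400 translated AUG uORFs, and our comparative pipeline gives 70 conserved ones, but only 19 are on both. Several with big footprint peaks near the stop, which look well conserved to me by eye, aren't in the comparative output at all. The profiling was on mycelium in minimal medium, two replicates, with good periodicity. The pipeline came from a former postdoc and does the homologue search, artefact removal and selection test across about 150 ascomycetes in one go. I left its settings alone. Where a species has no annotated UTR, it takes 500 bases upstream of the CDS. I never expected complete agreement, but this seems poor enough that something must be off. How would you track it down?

My best bet is that the pipeline is losing real uORFs. Much of the mismatch is expected, since most translated uORFs don't encode conserved peptides, but your conserved-looking absentees need explaining. Trace five to ten through the intermediate files and see where each disappears, with the arg-2 uORF as a positive control.

Check the input first. Truncated UTR annotations omit uORFs, while 500 genomic bases can miss long leaders or include introns that break the frame. If your examples are missing or broken here, rebuild leaders from RNA-seq. Extending to 1,000 or 1,500 bases is a quick test of length, though it won't fix splicing.

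Next comes the homologue search. Short peptides often fail E-value cutoffs, and requiring hits across ascomycetes loses lineage-specific families. Check the minimum length, then rerun within Sordariomycetes, searching only leaders of orthologous genes.

If they survive that, see whether the artefact filter rejects them over a few misannotated relatives or a minority of transcripts with the uORF fused to the main ORF. Real plant regulators can have fused splice variants, and fungal ones might too. If so, filter on the fraction of homologous transcripts that are fused, with a cutoff that keeps known fungal regulators. Finally, short or nearly identical sequences give the selection test little power, so label those as untestable. If the pipeline is too opaque, align your best candidates separately and inspect synonymous versus amino acid changes.

For the 51 found only comparatively, check expression and footprint coverage, as some may be silent in minimal medium. Also, ordinary termination produces stop peaks, so compare with main ORF stops before inferring stalling.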